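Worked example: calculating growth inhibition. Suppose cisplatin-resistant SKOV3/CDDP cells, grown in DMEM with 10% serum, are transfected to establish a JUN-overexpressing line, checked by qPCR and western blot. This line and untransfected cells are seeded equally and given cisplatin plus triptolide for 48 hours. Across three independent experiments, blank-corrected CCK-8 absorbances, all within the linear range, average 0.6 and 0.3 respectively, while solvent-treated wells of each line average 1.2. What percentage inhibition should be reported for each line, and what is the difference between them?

Growth inhibition is calculated against each line's own solvent control, as one minus the ratio of treated to control absorbance, multiplied by 100. The readings are already blank-corrected and within the linear range, so they can be used directly. Both controls average 1.2 after equal seeding, which gives no sign of a baseline growth difference that would distort the comparison.

One consideration is that CCK-8 measures cellular reducing activity, so a drug could lower the signal per cell as well as the number of cells. That would matter if the result were presented as the percentage of cells killed. It does not alter inhibition as conventionally defined for this assay.

Another is that the comparator is untransfected, so the plasmid backbone or the selection of the line could contribute to a change in sensitivity. Acute transfection stress should have passed in an established line, JUN overexpression has been confirmed, and the solvent readings match. To explain the whole result, the procedure alone would have to double the signal remaining after treatment. That is unlikely from a backbone, although an atypical clone could contribute. An empty-vector line would be needed to assign the difference specifically to JUN, but it would not change the inhibition measured in these two lines.

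For the JUN-overexpressing line, inhibition is (1 − 0.6/1.2) × 100, or 50%. For the untransfected cells, it is (1 − 0.3/1.2) × 100, or 75%. Inhibition by cisplatin plus triptolide at 48 hours is therefore 25 percentage points lower in the JUN-overexpressing line.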